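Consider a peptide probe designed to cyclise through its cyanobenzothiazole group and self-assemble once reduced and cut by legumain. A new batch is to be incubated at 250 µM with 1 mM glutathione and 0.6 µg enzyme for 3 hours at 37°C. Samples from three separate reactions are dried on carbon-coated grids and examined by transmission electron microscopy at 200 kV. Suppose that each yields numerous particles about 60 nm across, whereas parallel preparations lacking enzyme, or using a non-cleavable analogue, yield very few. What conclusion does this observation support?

The observation supports the conclusion that the new batch works as designed: under reducing conditions, cleavage by legumain triggers its assembly into nanoparticles, about 60 nm across as measured on the grid.

Drying concentrates dissolved material and can leave deposits that resemble particles, which makes the controls important. Both contained the same amount of peptide, glutathione and buffer and were dried in the same way, yet gave very few particles. If drying alone were responsible, they would have been crowded too. The non-cleavable analogue also shows that simply adding enzyme protein does not produce the objects. Drying is therefore not a persuasive explanation for the difference.

The dependence on both enzyme and a cleavable sequence fits the chemistry. Reduction frees the cysteine thiol, and legumain exposes the adjacent amino group. The resulting aminothiol condenses rapidly with cyanobenzothiazole to give more hydrophobic cyclic products, which would be expected to pack together readily at this concentration. Similar particles in three separate reactions show that the response is reproducible, and the batch can go forward to its intended experiments.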